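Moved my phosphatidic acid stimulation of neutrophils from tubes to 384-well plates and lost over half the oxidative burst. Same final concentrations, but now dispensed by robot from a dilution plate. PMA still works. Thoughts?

You're probably losing phosphatidic acid before it reaches the cells. Long-chain PA forms vesicles and aggregates that stick to plastic, and the robot adds a dilution plate, tips or tubing, and waiting time. PMA shows that the cells and detection work, but it's usually given at a saturating dose that would hide similar losses.

Prepare the PA fresh, sonicate it in calcium- and magnesium-free buffer, since divalent cations aggregate it, and keep the intermediate concentrated, around 10 times final. Use a glass-coated source plate or glass inserts, pre-wet the tips, and mix immediately before a single transfer. Fatty-acid-free BSA at about 0.05 to 0.1% can help recovery, but test it first because it can also reduce activity.

The next possibility is timing or mixing. The PA response can be much briefer than the PMA response, so it may peak before reading starts, and small additions mix poorly in 384-well plates. Add at least 5 µL into about 45 µL, mix gently, and read kinetically straight away, a few columns at a time, with everything at 37°C.

The cells may also behave differently, since neutrophils settle and adhere in plates, which changes their response to weaker stimuli. Match the cells per mL to your tubes, minimise waiting, and try a non-binding plate.

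One run should separate these. Using one donor and one PA preparation, stimulate both tubes and wells by hand, with either fresh PA or PA collected after a full robot run, alongside normal robot-dosed wells. If the collected PA is weak even in tubes, you're losing lipid. If only robot-dosed wells are weak, it's timing, mixing or dispensed volume. If even fresh PA is weak in wells, look at the plate and cells. Include 100 nM fMLP, which is a better control than PMA for a fast response.

Should losses persist, let the robot handle cells and detection reagent, and add PA from glass with a multichannel pipette.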